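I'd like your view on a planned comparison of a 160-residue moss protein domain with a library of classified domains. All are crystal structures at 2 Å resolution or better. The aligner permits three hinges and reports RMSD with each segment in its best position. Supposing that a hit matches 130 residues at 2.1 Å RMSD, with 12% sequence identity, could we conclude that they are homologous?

At that resolution, you can set aside the usual doubts about coordinate quality. What matters more is that the agreement would be measured after piecewise fitting. A close fit counts as evidence only if false candidates rarely achieve it, and separate placement of common building blocks lets many achieve it.

Here up to four segments could each find a counterpart in an unrelated domain. Your 2.1 Å would then overstate the overall resemblance, and you might claim ancestry that isn't there.

Before concluding anything, keep those 130 matches and recalculate RMSD from one superposition of the unbent Cα coordinates, excluding none. That separates homologs from decoys better than hinged RMSD does, even with few hinges. Judge RMSD − mN, where N is the match count, against a slope m and threshold trained on known pairs treated identically. A pass would support homology, though it wouldn't exclude an unrelated protein with the same fold.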